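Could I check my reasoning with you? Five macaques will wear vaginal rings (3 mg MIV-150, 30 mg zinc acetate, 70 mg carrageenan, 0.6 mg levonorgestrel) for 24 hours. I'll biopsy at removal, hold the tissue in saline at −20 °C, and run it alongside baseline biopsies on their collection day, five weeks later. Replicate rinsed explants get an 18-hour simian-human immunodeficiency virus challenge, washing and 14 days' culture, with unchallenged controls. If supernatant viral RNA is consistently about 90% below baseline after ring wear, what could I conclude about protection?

I first want to follow what happens to the two sets of tissue. As I read it, the baseline biopsies go into culture fresh, while the ring biopsies spend five weeks in saline at −20 °C. Without cryoprotectant, ice and concentrated salt damage membranes during freezing, storage and thawing. That may be acceptable for measuring drug content, but this assay needs living CD4 T cells to support viral replication for two weeks. I would expect very few to survive.

Is that enough to explain a 90% fall? Easily, since dead tissue should produce essentially no new virus. Residual inoculum shedding from the explants could supply the remaining RNA, so even a partial signal wouldn't prove viability. Rinsing doesn't repair the damage, and unchallenged controls will be negative whether the tissue is alive or dead. The effect would also be consistent across animals, because every ring sample receives the same treatment.

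I also wonder about levonorgestrel and the five-week gap, since hormonal state affects epithelium and target cells. However, 24 hours is short for substantial remodelling, and progestins would tend, if anything, to increase susceptibility. Cycle differences could add scatter, but are unlikely to give a consistent tenfold reduction in five animals. These effects are small beside freezing.

So I couldn't conclude anything about protection from this result. The ring may work, but I would expect similarly low RNA from frozen tissue that had never encountered a drug. I would challenge each biopsy fresh on its own collection day, using aliquots of the same virus stock, then freeze the supernatants and measure their RNA together. I would check tissue viability, take a post-wash sample to confirm that RNA subsequently rises in baseline cultures, and ideally include a placebo ring. If samples are already frozen, putting untreated tissue through identical storage would reveal the artefact, but testing protection would require new biopsies.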